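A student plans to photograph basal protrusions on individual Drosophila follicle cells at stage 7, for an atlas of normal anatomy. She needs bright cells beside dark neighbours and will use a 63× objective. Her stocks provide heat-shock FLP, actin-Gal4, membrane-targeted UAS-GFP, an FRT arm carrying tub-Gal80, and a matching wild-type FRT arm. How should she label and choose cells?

These stocks suggest MARCM, with cells selected by fluorescence alone. Such selection misleads when it includes cells unlike those intended, as when a zebrafish pacemaker reporter lights up the heart's covering and suggests pacemaker tissue where there is none. From stage 6, follicle cells retaining Gal80 can also fluoresce, probably through excess Gal4 activity, making mutant phenotypes seem milder.

Here, however, there is no mutation to dilute. A leaky cell and a recombinant cell are both normal follicle cells, and she makes no claim about their ancestry. Either will serve. She should induce ordinary MARCM clones by heat shock and photograph any clearly outlined green cell at stage 7.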